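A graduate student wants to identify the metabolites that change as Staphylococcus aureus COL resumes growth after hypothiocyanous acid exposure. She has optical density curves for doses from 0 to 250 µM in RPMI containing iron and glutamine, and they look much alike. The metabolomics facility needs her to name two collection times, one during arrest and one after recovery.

1. Collection times are normally read off existing curves, but why does that fail here?

There is no arrest to sample. Although low-thiol RPMI seems ideal, 250 µM scarcely slows COL in it.

2. What should she change?

She should use LB, where COL is unexpectedly more sensitive and 135–250 µM halts growth for around 60–120 minutes. Other strains would need checking.

3. How does she get her times?

She should titrate that range at OD540 0.5 alongside buffer controls, track growth for four hours, and collect within the plateau and after normal growth returns.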